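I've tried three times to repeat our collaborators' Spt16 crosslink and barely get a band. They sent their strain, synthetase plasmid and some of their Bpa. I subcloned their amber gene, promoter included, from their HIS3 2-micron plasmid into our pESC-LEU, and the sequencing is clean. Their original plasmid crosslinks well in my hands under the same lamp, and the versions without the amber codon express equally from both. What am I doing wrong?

Probably nothing in your technique. The likeliest cause is pESC-LEU itself, which carries a leucine tRNA gene, often unannotated, starting 463 nucleotides upstream of the LEU2 start codon. This can greatly reduce Bpa incorporation, which the versions without an amber codon cannot reveal. The mechanism is uncertain: it may put leucine at the amber site or interfere with the engineered tRNA.

Also check the marker on their synthetase plasmid. If it is LEU2 too, nothing forces cells to keep both plasmids, and you need a different marker. A less likely cause is that the new plasmid or dropout medium lowers synthetase plasmid levels, or that the medium lowers Bpa incorporation.

Grow fresh transformants of both amber plasmids with and without 1 mM Bpa, and blot for the tagged full-length protein without UV. Theirs should depend on Bpa. If yours makes plenty without it, you have readthrough. If yours makes little either way, the tRNA could still be responsible, but check synthetase plasmid retention and match the medium recipe and pH to theirs.

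For the experiment itself, use their HIS3 plasmid. If you need that marker free, swap it for URA3 in their backbone, provided the strain allows it, or repair pESC-LEU. Remove the HpaI to SfoI segment of the tRNA gene and religate the blunt ends, using inverse PCR instead if either enzyme cuts elsewhere in your construct. Sequence the junction, confirm growth without leucine and Bpa dependence, then compare crosslinking with your unrepaired clone.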